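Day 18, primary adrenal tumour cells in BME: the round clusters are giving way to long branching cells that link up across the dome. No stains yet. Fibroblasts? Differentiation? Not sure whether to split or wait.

I'd wait, and check outside the dome. In adult phaeochromocytoma, a web can form inside around now while organoids emerge outside. It may then contract into a dense cluster, easily mistaken for an organoid. Your tumour may differ, so scan whole wells weekly, feed gently and collect the two separately. First passage can take five to nine weeks.

Fibroblasts remain possible, as does neuronal differentiation in phaeochromocytoma or neuroblastoma. At 20x, broad, tapering cells suggest stroma, while small, round bodies with fine, beaded processes suggest neurites.

Fix one well now and stain for synaptophysin (medullary) or SF1 (cortical), plus PDGFRβ for stroma. Add S100 if medullary, since sustentacular and Schwann cells also branch.

Splitting favours fibroblasts, and contraction alone doesn't justify it. If confirmed stroma takes over, save any outside organoids, release the clusters cold, let them settle by gravity and replate densely without serum, reducing any FGF2. Keep one well untouched as a backup.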